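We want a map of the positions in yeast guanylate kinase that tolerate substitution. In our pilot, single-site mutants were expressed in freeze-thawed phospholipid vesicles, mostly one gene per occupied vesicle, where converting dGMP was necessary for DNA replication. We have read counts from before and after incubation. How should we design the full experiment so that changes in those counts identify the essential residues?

A gene's amplification reflects all the nucleotide reaching it, whoever made it. Charge does not guarantee confinement, so even singly encapsulated dead mutants can replicate, making essential residues look tolerant.

Since supply equals local production plus imports, reduce imports by starting with about 30 mol% cholesterol. Since dead mutants produce nothing, they reveal whatever importing remains. Prepare dead and wild-type vesicles separately, combine them 1:1 after the last thaw, and measure the dead gene by qPCR. Its fold amplification when mixed, divided by that when alone, exceeds one under cross-feeding. Cholesterol's optimum is unknown, so check this ratio with and without it before mapping.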